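Why would blocking an enzyme yield more of its product? I've been reading about aminooxyacetate, which is meant to stop bacteria making hydrogen sulfide but can increase their output. It probably also inhibits related enzymes that use the same cofactor and consume the gas.

Streptomycin has a surprise of its own. Given to leaves to halt repair of the photosynthetic machinery, it also delays removal of a protective pigment. That seems indirect, possibly a response to the halted repair. The mechanisms differ, but both readouts include a process that nobody meant to disturb.

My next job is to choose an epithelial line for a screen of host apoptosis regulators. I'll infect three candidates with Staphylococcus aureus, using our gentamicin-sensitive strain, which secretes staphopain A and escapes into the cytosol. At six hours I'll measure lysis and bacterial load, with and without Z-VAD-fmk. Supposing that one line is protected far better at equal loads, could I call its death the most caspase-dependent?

I'd be assigning a whole drug effect to the enzyme on the label, although any susceptible relative contributes too. Caspases correspond to the sulfide producer, and staphopain A, another cysteine protease, to its relatives. Here, though, both may push the outcome the same way, so I'd expect overestimation instead of reversal. I might simply pick the line most vulnerable to a bacterial enzyme.

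Z-VAD-fmk does inhibit purified staphopain A, a direct action unlike the one in leaves, though its importance inside cells is unknown. The protease promotes death with blebbing and annexin V staining, and early bacterial loads are normal without it, so neither appearance nor counts would warn me.

Before choosing, I'll compare drug and vehicle using wild-type, protease-deficient and complemented strains, waiting for measurable lysis with the mutant, perhaps ten hours. Lost protection could still mean caspases acting downstream, so I'll commit to a line only if caspase knockout protects it too.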